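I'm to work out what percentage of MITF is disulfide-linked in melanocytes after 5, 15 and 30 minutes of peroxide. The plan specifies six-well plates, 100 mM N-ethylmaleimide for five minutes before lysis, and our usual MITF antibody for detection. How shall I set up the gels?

Stray oxidation in the lysate is the obvious fear, but the thiols will already be capped.

What bothers me is counting molecules by a single handle while changing their chemistry. Any whose handle gets buried drop out of the count. I remember that some soluble histidine-tagged proteins wash through nickel columns, possibly for that reason.

My handle is the antibody's site, which oxidation probably hides on the monomer. I could plot a convincing curve of "complex formation" that mostly tracks lost recognition.

Even if DTT brings a vanished band back, most MITF may never have left monomer size. I need diagonal gels, so that separation precedes reduction. For each time point and an untreated control, I'll excise a non-reducing lane, soak it in 500 mM DTT at 65 °C for 15 minutes, rerun it crosswise and blot. My approximate percentage will be the off-diagonal share of all signal at monomer height.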